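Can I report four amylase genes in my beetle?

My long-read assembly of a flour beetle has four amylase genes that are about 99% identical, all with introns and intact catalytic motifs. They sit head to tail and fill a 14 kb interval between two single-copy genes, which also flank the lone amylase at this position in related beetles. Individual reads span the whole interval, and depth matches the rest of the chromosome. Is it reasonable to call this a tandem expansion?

Yes, report four tandem host paralogs.

With near-identical genes, it is worth asking what the repeated unit is. Sometimes it turns out to be a large endogenous DNA virus that carries one host-like gene, so the annotation gains a family member with every viral copy. Introns, catalytic motifs and normal depth would not rule that out. You would suspect it if the similarity between loci continued far into the flanks, through other genes, potentially for hundreds of kilobases.

Your description already settles this. All four copies fill just 14 kb between the usual beetle neighbors, so the unit is a few kilobases long and consists of an amylase gene and its spacer. It lies in ordinary host sequence, and there is no larger element to reconstruct.

The spanning reads also place all four on one DNA molecule, which excludes uncollapsed haplotypes as the source of the count. Go ahead with your alignment and gene tree, including the related beetles. Be cautious when dating the duplications, because gene conversion can keep old tandem copies looking young.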